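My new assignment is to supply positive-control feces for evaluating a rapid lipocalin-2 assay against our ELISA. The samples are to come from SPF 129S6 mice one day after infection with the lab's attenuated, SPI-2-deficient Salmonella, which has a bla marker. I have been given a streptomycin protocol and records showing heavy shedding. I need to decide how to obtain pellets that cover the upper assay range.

I will pretreat with ampicillin, gavaging 20 mg of the sodium salt in 50 µL sterile water 24 hours before the oral 5 × 10^7 CFU, provided the strain's resistance checks out. Heavy shedding and functional SPI-1 do not guarantee positive samples, because the flora remaining after streptomycin can leave day-one lipocalin-2 near baseline. Ampicillin may give about two orders of magnitude more. That margin is uncertain in our colony, so I will first check a few animals for low starting values, a rise far beyond 200 ng/g, and histological colitis.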